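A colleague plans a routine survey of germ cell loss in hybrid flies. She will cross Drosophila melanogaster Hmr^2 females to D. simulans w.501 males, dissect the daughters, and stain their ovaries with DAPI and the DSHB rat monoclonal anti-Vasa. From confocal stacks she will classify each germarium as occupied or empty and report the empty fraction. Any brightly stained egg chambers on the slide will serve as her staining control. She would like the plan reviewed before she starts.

Most people would begin just as she does, with the familiar monoclonal and a glance at the egg chambers to see that it worked. In this cross, that overstates germ cell loss. The antibody misses germ cells from the germarium through stage 3, stem cells included, so occupied germaria look empty. Older chambers do stain, which means her control can pass while the measurement fails.

The monoclonal recognizes melanogaster Vasa but not simulans Vasa, and the likely explanation is that the melanogaster allele switches on late in these hybrids. The essential revision is therefore a change of antibody, carried out as follows.

1. Obtain an anti-Vasa that recognizes the protein of both species. A rabbit polyclonal with this property reveals early hybrid germ cells that the monoclonal leaves dark.
2. Fix the ovaries for 30 minutes in 3.7% formaldehyde and use the polyclonal at 1:500, which is one working recipe.
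3. Stain pure melanogaster and pure simulans ovaries, and confirm that the germaria of each are labeled. This establishes that her particular antibody is suitable.
4. Set the imaging conditions on hybrid germaria, since those are the structures she will score.
5. For identification that does not depend on Vasa, add anti-alpha-spectrin and anti-Traffic jam. The first shows spectrosomes in stem cells and cystoblasts and branched fusomes in dividing cysts. The second marks somatic cells.
6. Classify each germarium using the cross-reactive stain, and divide the number without germ cells by the number scored.

She should still expect most germaria to be empty, even in the best-developed ovaries, because much of the loss is real. What the revision recovers is the occupied minority. The cross and dissections can go ahead as planned, and scoring should begin once she has an antibody that stains the germaria of both parents.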